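When you use sucrose gradients to look for ribosome assembly defects in drug-treated bacteria, a drug that does not target ribosomes can still add a peak. In E. coli in LB at 15°C, vancomycin at twice its minimum inhibitory concentration (MIC) gives a particle near 40S after six hours, about one untreated doubling, though the evidence is limited to this one condition. Real 50S precursors sediment there too. So don't count on an unrelated antibiotic as a clean negative control, or identify a precursor by position alone.

The particle's identity is unknown. It could be a product of cell lysis, or a real precursor that builds up indirectly under envelope stress. Whether it appears with other cell-wall drugs, at 37°C or in other species isn't established, so check your own system.

1. Measure MICs and doubling time at your working temperature. Run vehicle, a cell-wall inhibitor and a translation inhibitor beside your compound, matching times and MIC multiples. Under the conditions above, chloramphenicol, erythromycin and tetracycline all give abnormal particles within an hour.

2. Add [14C]-uridine with the drug, and record radioactivity and A260 both early and at about one doubling. One and six hours work at 15°C, where the assembly inhibitor lamotrigine produces real precursors within five minutes. If the cell-wall control shares your compound's peak, position cannot show a specific defect at that time. Try comparing earlier samples first.

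3. Measure the unprocessed share of rRNA by primer extension, against matching vehicle fractions, since even a normal 30S peak holds much unprocessed 16S. Quantify proteins by mass spectrometry. Expect a 50S precursor like lamotrigine's to contain unprocessed 23S rRNA, run with the assembly factor DeaD and be short of late-binding proteins.

4. After three hours' labeling, wash out the drug and chase with a 1000-fold excess of unlabeled uridine, beside a vehicle chase. Expect productive precursors to give way to 50S and 70S particles, within three hours for lamotrigine at 15°C. A persistent peak is inconclusive, since dead-end intermediates would persist too.

Whether composition and chase distinguish the vancomycin particle from a precursor isn't established. Before claiming direct assembly inhibition, also confirm that bulk translation, cell-free translation and ribosomal protein synthesis remain intact. Vancomycin spares cell-free translation and, over short exposures in minimal medium, bulk translation, so those assays cannot replace the cell-wall control.

Treat a new peak as a candidate only. Base a claim of specific assembly inhibition on the time-matched controls, precursor composition, fate after washout and intact translation together.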